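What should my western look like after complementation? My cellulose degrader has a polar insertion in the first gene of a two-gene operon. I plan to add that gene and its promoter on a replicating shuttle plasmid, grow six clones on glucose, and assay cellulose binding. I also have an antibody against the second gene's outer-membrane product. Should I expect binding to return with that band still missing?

Best answer: Your prediction assumes that two matching pieces of DNA will stay apart in one cell. Where such pieces can exchange, adding one component may rebuild the original assembly, including parts you never supplied.

For you, a crossover beyond the insertion would place a working promoter ahead of gene two. Its protein could restore binding, which you would mistakenly attribute to gene one.

So the band may return. Replicating plasmids can have this effect in every clone, even across independent transformations. Recombination is the probable explanation, and the frequency at your locus is unknown.

Blot the actual binding cultures, including wild type, mutant and empty vector. Check your six clones for integration by junction PCR, and for repair using chromosomal primers outside the cloned segment. Binding without the band shows that gene one suffices, whereas binding with it leaves either gene in contention.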